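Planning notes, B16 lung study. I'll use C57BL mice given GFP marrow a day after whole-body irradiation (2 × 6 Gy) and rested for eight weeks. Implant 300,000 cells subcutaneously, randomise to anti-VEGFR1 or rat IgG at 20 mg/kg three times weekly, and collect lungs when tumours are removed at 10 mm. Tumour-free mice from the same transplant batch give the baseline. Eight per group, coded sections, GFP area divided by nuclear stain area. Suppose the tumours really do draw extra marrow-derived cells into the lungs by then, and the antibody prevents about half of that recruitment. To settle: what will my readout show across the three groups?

My first concern is what the transplant itself puts into the lungs. A total of 12 Gy can injure lung tissue, and over eight weeks donor cells will replace much of the resident macrophage population as well as the circulating leukocytes. I should therefore expect plenty of GFP without any tumour. Could that masquerade as recruitment? It would have to differ between groups, yet all three share the irradiation, marrow batch and recovery period. Acute inflammation should have largely subsided, and any lingering effect is represented in my tumour-free mice, provided I collect them alongside the others. It raises the baseline without creating a tumour-specific difference.

I also wonder whether GFP area over nuclear area will track cell recruitment faithfully. Incoming cells add nuclei to the denominator, and small myeloid cells contribute less GFP area than large alveolar macrophages. Both effects can make the fold increase look modest. However, to move the antibody group far from the midpoint, recruited cells would have to dominate the tissue or overlap heavily, which is unlikely in lungs collected at this tumour size. Collecting at 10 mm also keeps primary tumour burden comparable if the antibody slows growth.

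I expect a substantial GFP signal in tumour-free lungs, the highest signal in tumour-bearing mice given rat IgG, and a value about halfway between them with anti-VEGFR1. As a purely illustrative example, a baseline of 0.10 and an IgG value of 0.20 would put the antibody group near 0.15. The antibody halves the excess over baseline, so the total signal falls by less than half. How cleanly the groups separate depends on the size of that excess, but the design should show this ordering, and I would calculate inhibition after subtracting the tumour-free mean.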